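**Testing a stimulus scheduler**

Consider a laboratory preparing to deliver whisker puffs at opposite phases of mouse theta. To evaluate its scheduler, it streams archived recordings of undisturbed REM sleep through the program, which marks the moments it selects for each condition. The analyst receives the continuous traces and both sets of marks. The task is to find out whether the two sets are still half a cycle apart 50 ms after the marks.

Use ordinary zero-phase filtering here. Band-pass the whole trace around theta, apply the Hilbert transform, and compare the two circular means at 50 ms, avoiding the ends of the recording.

This procedure becomes risky when a delivered stimulus evokes a strong response. The filter can carry that response backward, making conditions that were properly opposed at onset appear to merge. Archived sleep, however, cannot respond to marks added afterward. There is no evoked activity to exclude with a causal estimator, and the measured separation can be read at face value.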